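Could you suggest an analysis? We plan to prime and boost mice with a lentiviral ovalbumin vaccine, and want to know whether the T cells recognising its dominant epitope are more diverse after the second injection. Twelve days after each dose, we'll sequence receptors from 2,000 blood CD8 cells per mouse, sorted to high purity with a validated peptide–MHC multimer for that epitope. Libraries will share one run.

Unequal cell numbers are the usual worry, but you've fixed yours at 2,000. A subtler issue is that a delivery vehicle has effects of its own, which mislead whenever the readout pools them with the response of interest. Similarly, a ubiquitin carrier protein can promote a test-tube reaction even when unable to carry anything, so total product misreports its activity. In bulk blood, empty vector can cut diversity about tenfold, probably by expanding unrelated clones, however strongly vaccine ELISPOTs favour the antigen.

Those clones would have to enter your libraries to fool you, and your sort excludes them. Use the ordinary paired analysis. Downsample to equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies p, and test whether log10(D after boost/D after prime) exceeds zero across mice.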